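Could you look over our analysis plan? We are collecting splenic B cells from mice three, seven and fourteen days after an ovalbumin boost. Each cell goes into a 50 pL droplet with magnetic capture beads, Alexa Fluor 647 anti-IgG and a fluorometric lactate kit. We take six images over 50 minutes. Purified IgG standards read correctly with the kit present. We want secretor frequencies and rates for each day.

Add a kit-free aliquot at every harvest. Together with the kit, anywhere from a tenth to over half of live B cells can destroy their droplet's A647 signal, which standards cannot reveal. Before fitting secretion, calculate each occupied droplet's percentage fall in total intensity from the first frame to its dimmest later frame. Flag falls beyond the kit-free cells' median plus three standard deviations. Report each day's flagged fraction, marking their IgG unmeasurable. Simply excluding them favors low lactate producers and possibly stronger secretors, so wherever flags are common, use the kit-free frequencies and rates.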